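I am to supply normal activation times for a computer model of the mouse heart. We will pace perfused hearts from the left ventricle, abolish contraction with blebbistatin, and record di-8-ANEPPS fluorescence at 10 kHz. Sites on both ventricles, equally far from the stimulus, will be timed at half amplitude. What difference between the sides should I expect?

Motion is the obvious worry, but these hearts won't contract. I'm less comfortable assigning all the light collected at a spot to the surface there. When a measurement pools a structure with its surroundings, the structure gets credit for both. Virologists meet this when cellular RNA purifies alongside virus shells and passes for their cargo.

My unwanted neighbour is probably the septum, glowing through the thin right ventricular wall. With left ventricular pacing, upstrokes there often rise quickly and then creep to their peak. The creep adds height, so the halfway mark comes about 2 ms late. I should expect a right-sided lag even if both sides activate together, and the model would inherit it as slow conduction.

So I'll sort minimally filtered upstrokes by shape and see whether the late sites have two phases. Then I'll retime every site at its peak Savitzky–Golay derivative, checking that the peak falls on the initial fast rise. That only roughly halves the error, so I'll hand over both timings and won't call a remaining millisecond real without electrode recordings.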